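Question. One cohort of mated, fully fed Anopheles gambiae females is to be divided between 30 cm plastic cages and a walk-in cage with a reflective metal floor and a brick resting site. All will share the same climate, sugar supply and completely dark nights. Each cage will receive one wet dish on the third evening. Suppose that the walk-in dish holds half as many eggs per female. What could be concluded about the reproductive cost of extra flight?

Model answer. The treatment changes how easily the collector can be found, as well as the animals' living conditions. Whenever a collector is surrounded by a much greater area that could be confused with it, some output may go astray. If that happens in only one group, unequal recovery looks like unequal production.

Females in the small cages are always close to their dish. Those in the walk-in cage must find theirs in darkness, over metal that probably resembles water, and in that setting they often lay on the floor. The error lowers the walk-in count, exactly as a cost of flight would. Since its size is unknown, it might explain some or all of the gap. One could conclude only that fewer eggs per female reached that dish.

To learn more, repeat the comparison with the walk-in dish beside the resting site and a dim lamp aimed at it from dusk to morning. The small cages need no lamp for yield, but should be lit alike here so that lighting does not become another difference. Complete capture cannot be assumed even then. Clean and mark sample areas of the walk-in floor before dusk, count their eggs next morning, scale to the whole floor, and add that estimate to the count from the lit dish before comparing eggs per female.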